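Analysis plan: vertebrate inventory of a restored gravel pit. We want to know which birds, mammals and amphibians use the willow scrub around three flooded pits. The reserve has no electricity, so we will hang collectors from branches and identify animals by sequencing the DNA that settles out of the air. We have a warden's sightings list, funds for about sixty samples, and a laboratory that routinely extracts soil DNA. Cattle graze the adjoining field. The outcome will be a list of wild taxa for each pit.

Collector and extraction. We will use dry sterile cotton gauze with DNeasy Blood & Tissue, and treat these as a single decision. A tacky surface might seem the better trap, but its catch must also extract and amplify cleanly. Paraffin gauze can be expected to give about half as many taxa at best, and changing the kit can cost cotton its whole advantage. We will therefore not substitute our bead-beating soil kit. Adhesive PCR plate seals are excluded because they tend to give multiple off-target bands across kits and primers.

Fieldwork. At each pit, sixteen gauze squares, about 7.5 cm on a side, will be mounted on decontaminated steel rings, open to falling and windblown particles. They will hang for two days and then be stored at −20°C.

Laboratory work. Each square will be processed whole and lysed for one hour without bead beating. We will elute twice with 50 µL, incubating for five minutes before the first spin. Extracts and blanks will be amplified with a mammal primer pair plus human blocker, and separately with a general vertebrate pair, since each finds taxa the other misses. Starting at 40 cycles, we will adjust conditions until bands are clean and of the expected size, then pool triplicate reactions for sequencing.

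Analysis. We will report wild taxa per collector and plot cumulative taxa against collector number, adding collectors wherever the curve is still rising. Cattle and other domestic animals will be tallied separately, because even weak workflows detect them. Total DNA concentration will not be used to judge success, and undetected species will not be reported as absent.

Limits. Support for this pairing is narrow, and some of its advantage may reflect collector size and mounting. If our climate calls for a local check, we will first hang equal-sized collectors side by side and assign kits at random.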